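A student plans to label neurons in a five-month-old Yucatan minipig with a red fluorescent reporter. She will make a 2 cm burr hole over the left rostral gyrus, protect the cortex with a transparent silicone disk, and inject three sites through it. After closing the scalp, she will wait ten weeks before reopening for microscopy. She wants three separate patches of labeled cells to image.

**1. What is the usual layout, and why does it fall short?**

Spreading sites across the hole assumes that it will frame the same cortex ten weeks later. A young pig's skull thickens and remodels while the brain grows little and tilts relative to it. Lateral cortex tends to become covered by bone, while medial cortex stays visible.

**2. Where should she inject?**

All three sites belong in the half nearest the midline, separated from front to back. She should avoid the sagittal sinus and its veins, leave room for the objective, and photograph the sites against the vessels. The evidence is qualitative, so no safe margin is known and even the center is uncertain. Measuring each site's distance from the rim at both operations will guide her next layout.

**3. If she later finds only two patches, has one injection failed?**

She cannot tell yet. She should trace the missing site's vessels to the rim, extend the hole laterally, resecure the disk and check the uncovered cortex for fluorescence.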